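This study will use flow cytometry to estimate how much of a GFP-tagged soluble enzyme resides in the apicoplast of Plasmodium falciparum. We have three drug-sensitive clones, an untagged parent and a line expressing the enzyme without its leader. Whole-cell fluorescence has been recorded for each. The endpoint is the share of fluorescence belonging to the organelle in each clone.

**Samples.** Synchronized trophozoites at 30–34 h in normal-sodium medium will receive vehicle, 100 nM or 1 µM KAE609 for 2 h, followed directly by 0.05% saponin to release cytosol. Washed parasites will be read promptly.

**Primary analysis.** Retention will be mean fluorescence at 1 µM divided by mean vehicle fluorescence, after subtracting the untagged background from both. A cytometer counts trapped cytosolic protein together with organellar protein. Because a cytosolic enzyme may escape only partly at 100 nM but fully at 1 µM, a dose justified by growth EC50 or aldolase loss could inflate our endpoint. Apicoplast and mitochondrial fluorescence can withstand the higher dose.

**Acceptance.** The saponin lot must release aldolase from treated parasites only. Residual aldolase will prompt review of stage and lot before any dose increase. The leaderless line must reach background, and unfixed images taken within 15 minutes must show retained luminal markers.

**Uncertainty.** The minimum sufficient dose is unknown. We will verify cytometry by blotting and extend the series if retention is still declining.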